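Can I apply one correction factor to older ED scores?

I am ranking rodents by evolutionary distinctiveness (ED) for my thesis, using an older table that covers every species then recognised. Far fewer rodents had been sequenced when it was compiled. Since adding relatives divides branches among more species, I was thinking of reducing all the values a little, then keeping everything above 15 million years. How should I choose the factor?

No single factor will work, because your table probably contains two kinds of number. Scores calculated from the tree may have barely shifted, although omitting relatives does raise ED mathematically. Scores imputed for absent species depend on the recipe. Earlier mammal EDGE lists shared out relatives' existing ED, which tends to leave values a third to a half too low. Your reduction would make those worse. Genus or family means tend to err upwards.

Find out which rows were imputed and how, including those far below 15. Then take the best dated rodent phylogeny, fix its topology, constrain missing species to their genera or families, and sample complete trees. For each species, sum branch length divided by descendant count from root to tip, and apply your cutoff to the median across trees.

If you cannot do that, assess imputed species separately. Divergence from the closest living relative over 15 million years ago supports admission, while no evidence means unresolved. Published findings are mixed, so check median log(old/new) for both kinds of score wherever you can recalculate.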